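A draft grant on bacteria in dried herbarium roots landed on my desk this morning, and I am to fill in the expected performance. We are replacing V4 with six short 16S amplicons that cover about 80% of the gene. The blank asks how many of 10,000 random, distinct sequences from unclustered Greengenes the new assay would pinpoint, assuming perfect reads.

I will pencil in 4,000, against about 2,000 for V4. Writing 8,000 would confuse bases covered with sequences resolved. Any neighbour differing only in the gaps spoils an entry's uniqueness, so most entries stay in groups, although much smaller ones.

Since that rate derives from one panel, I will check ours before submission. I will extract our sequenced bases from the entire database by in silico PCR, group identical results across regions, including amplification failures, and multiply the fraction that amplify and stand alone by 10,000.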